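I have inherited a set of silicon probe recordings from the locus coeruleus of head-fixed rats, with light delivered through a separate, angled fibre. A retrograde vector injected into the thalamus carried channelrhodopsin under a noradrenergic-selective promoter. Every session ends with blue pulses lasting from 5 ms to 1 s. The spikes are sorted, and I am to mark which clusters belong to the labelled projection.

My instinct is to demand fast, precise spikes, but timing mostly reflects photocurrent size, so I would lose a third to a half of excited clusters. Activating these cells appears to inhibit untransduced neighbours, making indirect excitation unlikely. I will therefore tag clusters whose firing during 1 s pulses consistently exceeds the preceding second (paired permutation test, p < 0.01), with unchanged waveforms, even when brief pulses fail.

Evidence is thin and labs disagree, so I must check that this holds here, staining to confirm exclusively noradrenergic expression and requesting collision tests in upcoming sessions.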